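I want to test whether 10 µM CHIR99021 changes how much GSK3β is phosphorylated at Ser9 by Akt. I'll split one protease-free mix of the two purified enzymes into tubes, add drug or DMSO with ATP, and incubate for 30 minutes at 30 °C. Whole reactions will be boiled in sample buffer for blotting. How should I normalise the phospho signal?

Best answer: The obvious divisor is the inhibitor's target, which would mislead if treatment changed its quantity. That happens in SH-SY5Y cells, where a day with 10 µM CHIR99021 lowers total GSK3β and can raise phospho/total without any extra phosphorylated protein.

However, changing the quantity takes some means of making, destroying or removing protein. Your tubes start from one mix, contain no synthesis machinery or proteases, and are sampled whole. Differences in the total band will therefore reflect pipetting and transfer, which are just what you want to cancel.

Use the ordinary ratio. Measure phospho-Ser9 and total GSK3β within their linear ranges, divide the first by the second in each lane, and compare drug with DMSO across replicate reactions.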